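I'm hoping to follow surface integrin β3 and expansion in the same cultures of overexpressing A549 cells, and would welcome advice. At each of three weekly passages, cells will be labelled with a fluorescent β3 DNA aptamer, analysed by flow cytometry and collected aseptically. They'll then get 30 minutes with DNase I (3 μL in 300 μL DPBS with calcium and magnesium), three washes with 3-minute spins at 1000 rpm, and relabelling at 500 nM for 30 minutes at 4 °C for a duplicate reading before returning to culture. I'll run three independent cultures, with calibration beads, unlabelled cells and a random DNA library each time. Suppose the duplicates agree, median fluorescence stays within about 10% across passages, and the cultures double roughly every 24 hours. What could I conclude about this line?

My first question is whether the monitoring harms the cells it follows. DNase I doesn't readily enter intact cells, so it should digest surface aptamer and free DNA while sparing the genome. Calcium and magnesium support the enzyme and integrin folding, at worst encouraging some clumping. Half an hour in DPBS, half an hour at 4 °C, gentle spins and a trip through the cytometer are mild treatment for A549. Bound aptamer might briefly affect attachment or carry some dye inside on warming, but it will be degraded and diluted over the week. To matter, these effects would have to persist for days, and a doubling time near 24 hours is normal for A549. I see no sign of meaningful damage.

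Next I wonder whether handling distorts the reading. Detachment enzymes, or protease traces in the DNase, could clip integrins. Appreciable loss during the DNase step would lower the second reading, though, and the duplicates agree. Consistent harvesting should affect each passage similarly. Agreement alone doesn't prove complete stripping, since leftover label could give the same signal, but seven doublings dilute any remainder more than a hundredfold. Each week's measurement is therefore fresh, with the beads covering instrument drift and the library and unlabelled cells covering general DNA sticking and autofluorescence.

I'd conclude that the line keeps a stable surface β3 level, as measured by aptamer binding, to within about 10% over three weekly passages, while expanding at a normal rate under repeated labelling. Following both in the same cultures is reasonable as planned. That conclusion covers the period tested, and asking whether β3 overexpression itself changes growth would be a separate comparison with matched control cells.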